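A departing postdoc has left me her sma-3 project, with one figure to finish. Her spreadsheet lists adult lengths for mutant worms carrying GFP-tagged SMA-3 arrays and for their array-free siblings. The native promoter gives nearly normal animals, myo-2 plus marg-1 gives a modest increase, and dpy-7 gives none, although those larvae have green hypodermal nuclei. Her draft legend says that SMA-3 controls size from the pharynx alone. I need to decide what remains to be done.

That legend leans too heavily on the dpy-7 lines. Green nuclei tell me where the promoter works, but a collagen promoter such as dpy-7 or rol-6 can work in the hypodermis without supplying a Smad in a way that restores length. Molt-linked expression is a possible, untested reason.

Two additions matter most. I will move her cassette behind elt-3, the better first choice for this tissue. I will also inject her pharyngeal mix with and without the dpy-7 plasmid, which takes no cloning. A seemingly useless construct can add considerable growth once the pharynx is supplied. If either addition helps, "alone" must leave the legend, although I would not have proved that the hypodermis is normally required.

I will score several lines as 100 × (mean carrier length / mean sibling length − 1), using her native construct as the benchmark. Carriers may mature earlier, so the 96-hour reading at 20°C needs repeating around 120 hours.

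Experience with these promoters varies between groups, especially for dpy-7. Running fresh dpy-7 lines beside elt-3 will show whether the difference holds here.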